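Which mouse model has the most soluble amyloid in its brain? The answer depends on the centrifuge. One with diffuse plaques can lead after a moderate spin and come last after a very hard one, probably because its plaques break into pieces that only the greater force clears.

Whether a treatment increases biofilm staining can similarly depend on the solvent. Ethanol may leave more crystal violet behind in treated films than in controls, concealing a gain until acetic acid releases the remainder. Both comparisons reflect how much is retrieved as well as how much exists.

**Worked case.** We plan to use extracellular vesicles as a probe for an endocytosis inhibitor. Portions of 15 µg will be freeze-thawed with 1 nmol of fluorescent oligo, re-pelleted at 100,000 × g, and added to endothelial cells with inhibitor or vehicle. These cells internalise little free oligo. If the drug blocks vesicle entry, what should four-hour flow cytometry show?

The probe must survive a retrieval step before it can report anything, and whatever that step misses is silently deducted from the result. Re-pelleting acts like the hard spin or the incomplete extraction. Here, however, the loss precedes treatment and affects both groups. Both may therefore sit near background, leaving no signal to inhibit and making an effective drug look inactive.

A lone ultracentrifugation can strip a loaded preparation this small of practically all its oligo signal. Vesicle loss is the probable explanation, with cargo release a possible contributor. Unless recovery has been demonstrated, load in 20 µL and dose with the full mixture in a final 250 µL. Prepare 4 µM free-oligo wells both with and without inhibitor. Wash the cells, subtract the matching control from each group, and confirm an excess in the vehicle wells before asking whether the drug reduces it.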